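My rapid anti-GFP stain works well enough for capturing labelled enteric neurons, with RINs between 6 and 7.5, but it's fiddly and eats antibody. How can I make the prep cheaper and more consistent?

I'd switch to a directly conjugated anti-GFP antibody or nanobody, if you haven't already, and shrink the staining volume. One step removes the secondary and a wash, and less time in water usually means better RNA.

Draw a tight hydrophobic barrier around the tissue so that 20 to 30 µl covers it. Mounting gut as a compact Swiss roll puts more ganglia under each drop. Titrate once on adjacent sections, trying 1:25, 1:50, 1:100 and 1:200 for three to five minutes, and take the weakest mix that lets you pick confidently. Short stains need concentrated antibody, so volume is often the bigger saving.

For consistency, make single-use aliquots from one lot, add RNase inhibitor at about 1 U/µl just before use, and stain one or two slides at a time on a chilled metal block with a timer. Use fresh absolute ethanol for dehydration, since residual water harms both RNA and pickup. Comparing RIN in scrapes taken before and after staining will show whether the variation comes from the stain or the dissection.

If you only need myenteric ganglia, alcoholic cresyl violet shows them for pennies. For a brightly labelled subset, sucrose may preserve enough native GFP to drop the antibody. Perfuse one animal with PBS then 20% sucrose, without fixative, and soak the tissue overnight in cold 30% sucrose before freezing. This is a brain prep, and RNase-rich gut may not tolerate the soak, so check RIN and visibility after dehydration and drying before switching.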